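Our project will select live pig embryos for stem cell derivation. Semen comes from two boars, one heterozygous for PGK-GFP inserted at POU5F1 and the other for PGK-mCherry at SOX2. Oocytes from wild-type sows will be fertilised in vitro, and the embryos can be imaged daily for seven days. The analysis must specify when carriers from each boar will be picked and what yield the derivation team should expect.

Selection days will be set separately for the two insertions. The simple plan would score both just after genome activation, on the grounds that PGK is constitutive. In mice, however, a PGK knock-in can remain faint until its host is strongly transcribed, around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. That evidence is qualitative, could partly reflect fluorophore or cassette differences, and does not establish the behaviour in pigs. We will use it as a prediction to test.

1. We will find when each host gene becomes strongly transcribed in pig embryos, using stage-resolved porcine expression data and discounting maternal RNA and trace expression. These stages will be the provisional onsets. Mouse dates will not be copied, because developmental timing differs between the species.

2. For each line and day, expected yield will be p = t × d, where transmission t is 0.5 and d is the proportion of carriers detectable. We will begin with d near zero before onset, intermediate around it, and near one afterwards. Each boar carries one reporter, so no double-positive class is expected.

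3. A calibration batch will be cultured in individual wells and imaged daily at fixed settings, with embryos from a noncarrier boar defining background. Every embryo will then be genotyped by PCR. For each day, d will be the number of visible carriers divided by all confirmed carriers.

4. Each line will be selected on the earliest day when carriers separate cleanly from noncarriers, even if faint signal appears sooner. If that never happens during culture, we will genotype biopsies or outgrowths.

5. Production batches should be about half positive. A shortfall beyond sampling error will prompt genotyping of dark embryos before they serve as controls or a boar is judged a poor transmitter. Where an insertion disrupts its gene, we will also immunostain both pools for that protein, bearing in mind that heterozygotes keep one intact copy.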